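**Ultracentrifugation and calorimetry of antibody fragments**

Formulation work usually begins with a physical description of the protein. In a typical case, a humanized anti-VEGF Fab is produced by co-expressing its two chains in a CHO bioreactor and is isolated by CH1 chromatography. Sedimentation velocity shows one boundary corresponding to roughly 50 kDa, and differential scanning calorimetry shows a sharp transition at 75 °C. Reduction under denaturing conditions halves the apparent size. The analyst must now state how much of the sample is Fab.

These instruments cannot supply that figure. Certain humanized Fd chains (VH-CH1) slip past the chaperone BiP and are secreted as disulfide-bonded pairs alongside true Fab. Because these homodimers contain CH1 and have much the same size and stability, a sample can look uniform while a large share lacks light chain.

Composition requires a mass measurement precise enough to distinguish the partners. Run LC-MS on the unreduced protein and compare it with calculated values for Fd–light, Fd–Fd and light–light, corrected for modifications and for the loss of 2 Da per disulfide. Where only the first two occur, separate the reduced chains and measure the calibrated molar ratio of Fd to light chain, R. The homodimer fraction equals (R−1)/(R+1), and the remainder is Fab. A culture expressing Fd alone tests the sequence's susceptibility and can furnish a standard, but does not reveal batch composition.

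Affected material is best remade with a greater supply of light chain, then retested for intact mass and antigen binding. Without pairing data, the analyst should report that Fab, homodimer and mixtures all remain possible.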